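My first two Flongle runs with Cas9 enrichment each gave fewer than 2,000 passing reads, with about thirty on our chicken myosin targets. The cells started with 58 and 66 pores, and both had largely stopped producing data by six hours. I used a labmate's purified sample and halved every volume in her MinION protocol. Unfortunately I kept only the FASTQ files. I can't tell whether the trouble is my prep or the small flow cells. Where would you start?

I'd start with the flow cells, because your prep may be fine. Sixty pores is about a twentieth of a good MinION cell, so your thirty target reads would scale to roughly 600. For genomic DNA, 1.5% on target is also within the usual range for Cas9 enrichment.

Your FASTQs can test this. Align them with minimap2 and view the targets in IGV. Reads starting at the guide sites mean that cutting and ligation worked. The headers normally include channel and start time, so you can also see when each channel went quiet.

I'd consider the causes in this order:

1. There were too few pores. Cas9 libraries leave most pores idle, and Flongles often fade early. If the cuts look right and channels dropped out gradually, move to a MinION cell.

2. The library was too sparse. Halving every volume probably halved the DNA too. Check the stock by Qubit, confirm that it is mostly above 20 to 30 kb, and use 3 to 5 µg in the full reaction. Avoid overdrying the beads, and allow 30 minutes for elution.

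3. Loading damaged or blocked the pores. Suspect this if far fewer channels produced reads than passed the check. Use the Flongle loading reagents and recipe, normally 30 µl, and pipette slowly without introducing air. Reclean the DNA if A260/230 is well below 2.

4. Cutting or dephosphorylation was weak. If few target reads start at guide sites, check the guides' inward orientation and assemble fresh Cas9 complexes. If cuts are sharp but background is much higher than your labmate's, replace the phosphatase.

Next time, run one full prep on a MinION cell, ideally adding your labmate's proven guides if they suit chicken. Several hundred target reads would implicate the Flongles, while success with only her guides would implicate yours. If both fail, try freshly extracted DNA. Keep the run report and POD5 files, since the report distinguishes empty pores from lost ones.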